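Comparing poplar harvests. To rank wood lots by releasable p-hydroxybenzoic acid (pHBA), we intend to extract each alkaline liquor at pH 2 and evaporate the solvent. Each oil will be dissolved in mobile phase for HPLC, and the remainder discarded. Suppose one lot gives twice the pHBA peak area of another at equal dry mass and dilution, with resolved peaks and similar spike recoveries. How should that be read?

Extraction at pH 2 followed by evaporation is the usual preparation, and its weakness appears when the oil becomes a bacterial feed. Neutralizing it with ammonia can leave about four ammonium ions per pHBA, and concentrated feed can convert poorly in Novosphingobium, for reasons still unsettled. These oils go only to the chromatograph. No culture receives them, so the preparation suits the job and the peaks can be read normally.

1. Match the retention time to a pHBA standard, because the oil contains other compounds too.
2. Check that both areas lie within the linear calibration range, so that they translate reliably into concentrations.
3. Multiply each concentration by the final sample volume and any dilution factor, then scale for the fraction of liquor extracted. This gives the amount recovered from the wood.
4. Divide by dry wood mass to put the harvests on a common basis.

With similar recoveries, conclude that the first lot releases about twice as much pHBA under these conditions, and rank it higher.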